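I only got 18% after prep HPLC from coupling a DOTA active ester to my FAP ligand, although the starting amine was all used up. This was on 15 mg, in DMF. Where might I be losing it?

My best bet is that much of the amine became side products, especially two ligands on one DOTA, which can arise from doubly activated reagent or acyl exchange during long reactions. Your crude LC-MS should settle it: a messy trace points to the reaction, and a clean one to purification.

1. For the double amide, look for a later peak at the product mass plus the amine mass minus 18. Add the amine slowly to 2 to 3 equivalents of fresh ester with about 10 of DIPEA, and quench with water as soon as it is consumed, usually within hours for the NHS ester.
2. If you used the p-nitrophenyl ester, later peaks at +121, +242 or +363 are product carrying extra nitrophenyl groups. If you see them, cleave them next time by heating the mixture at 70 °C for about 3 hours before quenching, checking on an aliquot that your ligand survives.
3. Polar conjugates can wash through the prep column with the DMF, so check the solvent front and waste if you kept them. Dilute to below 10% DMF with 0.1% aqueous TFA, load at 5% acetonitrile, and analyse any precipitate before discarding it.
4. Metal uptake splits the product between peaks. Check neighbouring fractions for +53 (iron), +38 (calcium) or +62 (zinc), and use plastic tubes and ultrapure water.

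Try the changes on 1 to 2 mg first. If side products persist, couple DOTA tris-tert-butyl ester using HATU and DIPEA, then deprotect in TFA. Many FAP ligands carry a nitrile that can hydrate (+18), so monitor that step and freeze-dry fractions promptly.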